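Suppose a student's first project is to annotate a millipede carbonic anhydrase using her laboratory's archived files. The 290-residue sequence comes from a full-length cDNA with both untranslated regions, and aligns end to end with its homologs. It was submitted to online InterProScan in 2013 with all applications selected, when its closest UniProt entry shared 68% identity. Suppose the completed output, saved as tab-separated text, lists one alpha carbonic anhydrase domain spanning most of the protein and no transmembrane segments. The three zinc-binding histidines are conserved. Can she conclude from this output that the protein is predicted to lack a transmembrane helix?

I am being asked to interpret an absence, and tab-separated InterProScan output lists only matches. A missing transmembrane row could mean either that a predictor found nothing or that none ran. As I recall, the online service in 2013 included TMHMM, with Phobius also available in version 5. All applications were selected and the job completed, so a transmembrane search should have been performed.

Could the service have taken a shortcut? It can return precalculated matches instead of running the analyses, which would matter if the stored results omitted topology predictions. But that lookup requires an identical sequence, and the closest UniProt entry was only 68% identical, so I expect a fresh calculation. Could saving as text have dropped the result? That format retains matches without an InterPro accession, including transmembrane predictions, so a detected helix would have its own row.

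Next I consider the input. A truncated sequence could lose a terminal anchor, which is where membrane-spanning carbonic anhydrases usually carry theirs. This cDNA has both untranslated regions and the protein aligns end to end with its homologs, so truncation is implausible. The domain match cannot have masked a helix either, since the applications examine the sequence independently. The conserved histidines support the family assignment but say nothing about topology.

Some alpha carbonic anhydrases are secreted or GPI-anchored, so this result alone would not establish that the protein is cytosolic or free of membranes. Her claim is narrower than that, however. The age of the analysis does not undermine it, because these predictors work from the sequence itself and do not depend on how many millipede relatives were in the database.

I see little risk that the missing row is an artifact, granted my recollection of the 2013 application list. She can go ahead and annotate the protein as having no transmembrane helix predicted by that InterProScan run.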